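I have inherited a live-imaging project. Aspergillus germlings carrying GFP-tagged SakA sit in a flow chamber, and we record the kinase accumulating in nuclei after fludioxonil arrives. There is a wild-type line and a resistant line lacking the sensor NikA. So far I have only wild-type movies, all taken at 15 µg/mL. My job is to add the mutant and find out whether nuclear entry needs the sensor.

I should image both lines with vehicle and about 1, 10 and 100 times the wild-type IC90, after measuring that concentration, which inhibits growth by 90%. Simply matching the old movies could mislead me, because around a hundredfold excess fludioxonil can partly activate SakA even in a resistant sensor mutant. Nuclear entry there could hide a real requirement for NikA. I will judge dependence at the lowest doses that clearly move wild-type SakA, comparing each line with its own baseline. The boundary may differ for germlings under flow, so I must locate it in this chamber.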